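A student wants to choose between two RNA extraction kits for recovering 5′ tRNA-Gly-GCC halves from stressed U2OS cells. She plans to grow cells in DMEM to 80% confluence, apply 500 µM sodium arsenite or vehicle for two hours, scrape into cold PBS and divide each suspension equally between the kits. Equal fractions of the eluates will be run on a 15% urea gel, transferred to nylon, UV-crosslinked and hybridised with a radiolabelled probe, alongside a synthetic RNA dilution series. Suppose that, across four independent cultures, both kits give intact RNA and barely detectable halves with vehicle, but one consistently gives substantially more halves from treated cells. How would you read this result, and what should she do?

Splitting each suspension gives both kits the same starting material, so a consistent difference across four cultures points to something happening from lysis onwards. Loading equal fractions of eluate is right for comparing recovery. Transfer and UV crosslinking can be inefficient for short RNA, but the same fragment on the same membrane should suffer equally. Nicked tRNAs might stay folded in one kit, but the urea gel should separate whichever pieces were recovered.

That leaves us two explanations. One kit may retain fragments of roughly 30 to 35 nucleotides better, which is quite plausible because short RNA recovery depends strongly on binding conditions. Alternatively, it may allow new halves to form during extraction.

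When would extraction create halves? It would need nucleases to stay active in the lysate, which would usually show as degraded RNA or as halves in untreated samples. Here both kits give intact RNA and nearly empty vehicle lanes. Cleavage confined to stressed lysates is conceivable, but standard denaturing lysis stops nucleases quickly, and nothing observed points to it. Any cutting during scraping is shared, because the suspension is split afterwards.

Does the choice of stress matter? It would if she were attributing the cleavage to oxidation, which arsenite treatment alone cannot establish. Her question is only which kit recovers more from the same cells, so arsenite simply supplies the material. Responses differ between laboratories and should be checked locally, and her treated and vehicle lanes already show that induction works in her cultures.

We can reasonably read the consistent difference as better recovery of 5′ tRNA-Gly-GCC halves. She should adopt the higher-yielding kit and use it for both treated and control samples.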